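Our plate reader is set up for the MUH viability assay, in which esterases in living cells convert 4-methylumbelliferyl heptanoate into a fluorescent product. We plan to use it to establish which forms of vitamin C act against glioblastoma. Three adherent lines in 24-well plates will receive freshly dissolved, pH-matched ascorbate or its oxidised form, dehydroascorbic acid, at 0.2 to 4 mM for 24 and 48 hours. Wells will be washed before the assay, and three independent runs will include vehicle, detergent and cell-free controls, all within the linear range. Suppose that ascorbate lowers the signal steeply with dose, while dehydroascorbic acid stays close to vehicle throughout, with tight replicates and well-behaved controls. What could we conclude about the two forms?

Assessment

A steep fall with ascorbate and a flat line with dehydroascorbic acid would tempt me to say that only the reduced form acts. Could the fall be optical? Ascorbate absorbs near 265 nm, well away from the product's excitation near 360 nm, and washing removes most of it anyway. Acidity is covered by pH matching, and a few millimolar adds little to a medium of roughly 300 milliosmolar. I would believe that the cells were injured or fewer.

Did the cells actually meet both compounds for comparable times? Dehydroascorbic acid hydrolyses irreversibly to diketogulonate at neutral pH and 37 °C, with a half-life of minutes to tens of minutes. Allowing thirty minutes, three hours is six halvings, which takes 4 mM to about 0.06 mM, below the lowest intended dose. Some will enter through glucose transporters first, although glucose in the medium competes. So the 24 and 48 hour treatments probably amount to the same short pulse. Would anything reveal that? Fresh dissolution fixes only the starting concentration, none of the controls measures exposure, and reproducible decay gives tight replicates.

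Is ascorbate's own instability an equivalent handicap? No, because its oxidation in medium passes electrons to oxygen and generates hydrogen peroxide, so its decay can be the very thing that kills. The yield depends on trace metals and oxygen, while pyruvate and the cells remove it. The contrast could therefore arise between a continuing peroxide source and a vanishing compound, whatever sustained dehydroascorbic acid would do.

But I have challenged the falling curve as a measurement and taken the flat one on trust. Could a brief pulse have done something that MUH misses? Fluorescence reflects the whole well's esterase activity, which stands for cell number only while activity per cell holds steady. Nothing here verifies that after dehydroascorbic acid, and a consistent bias would replicate tightly too.

That gives me a doubt, but its real size has to come from what has been measured experimentally. Glioblastoma wells given this compound can hold substantially fewer cells while fluorescing almost normally, whereas ascorbate's toxicity registers properly. The basis is small and the mechanism unsettled, so these lines need their own check.

I would report that ascorbate lowers viability here and that MUH detected no change with one dose of the short-lived oxidised form, without calling it inactive. Then I would repeat with cell counts at both times and let those decide, adding a dead-cell stain before claiming killing. A weaker but real effect seems quite plausible.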